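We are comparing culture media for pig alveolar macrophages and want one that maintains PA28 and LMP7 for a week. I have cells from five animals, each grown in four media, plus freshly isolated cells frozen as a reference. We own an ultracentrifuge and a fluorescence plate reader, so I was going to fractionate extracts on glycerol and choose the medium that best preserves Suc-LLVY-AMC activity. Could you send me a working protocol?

Choose the medium by immunoblotting for both proteins. In mouse macrophages, the activity peak can survive PA28 loss almost intact, although the evidence is thin. LMP7 is replaced by standard β5, and laboratories differ over whether activity then goes down, stays level or goes up. That disagreement is unexplained, and you will need to check how pig cells behave.

1. Calibrate first by taking replicate wild-type, PA28-deficient and LMP7-deficient cells through the steps below. Use pig knockouts if possible, since mouse controls cannot establish the porcine response and partial depletion may act differently. Confirm that your antibodies recognize the pig proteins.
2. Freeze and thaw the cells in low-salt buffer with 2 mM ATP, about 1 mM MgCl2 and 10% glycerol. Reserve some unfractionated extract.
3. Load equal protein onto 20–40% glycerol gradients containing ATP and magnesium. Spin at 280,000 g for 20 hours.
4. Incubate fractions with about 100 μM Suc-LLVY-AMC for 30 minutes at 37°C. Find the reference peak, expected around 31–33% glycerol.
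5. Calculate relative activity as the sample's summed peak signal divided by the reference's summed peak signal.
6. Blot every reserved extract for PA28β and LMP7, correcting for loading. This step decides which medium wins. Bear in mind that PA28β may not reveal loss of PA28α alone or a docking failure.
7. Draw thresholds from the gap between your controls and their scatter, without presuming any fold change. A weak band indicates depletion even when activity is preserved. If PA28 and activity both drop clearly, look for an additional problem.
8. Check shortlisted conditions with core α-subunit blots, since fewer cores, as well as inhibition, can depress activity. To examine assembly, probe native gels for α4, Rpt6 and PA28β.

Adopt the medium that keeps both proteins closest to their levels in fresh cells across your animals.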